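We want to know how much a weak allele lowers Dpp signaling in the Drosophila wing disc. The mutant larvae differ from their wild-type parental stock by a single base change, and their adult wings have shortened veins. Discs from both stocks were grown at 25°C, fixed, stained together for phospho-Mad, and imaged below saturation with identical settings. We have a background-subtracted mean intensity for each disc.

Let normal signal be S, and let the allele multiply it by k. A reporter transgene can contribute a factor r in both genotypes, plus a factor i that acts only in weakened tissue. The measured ratio is then

mutant/control = (S × k × r × i)/(S × r) = k × i.

Because i does not cancel, reporter experiments need a reporter-free comparison.

Here the readout is an antibody applied after fixation, so no reporter influenced development, and r = i = 1. Estimate k as usual: divide the mutant mean by the control mean, and calculate a confidence interval with larvae as replicates.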